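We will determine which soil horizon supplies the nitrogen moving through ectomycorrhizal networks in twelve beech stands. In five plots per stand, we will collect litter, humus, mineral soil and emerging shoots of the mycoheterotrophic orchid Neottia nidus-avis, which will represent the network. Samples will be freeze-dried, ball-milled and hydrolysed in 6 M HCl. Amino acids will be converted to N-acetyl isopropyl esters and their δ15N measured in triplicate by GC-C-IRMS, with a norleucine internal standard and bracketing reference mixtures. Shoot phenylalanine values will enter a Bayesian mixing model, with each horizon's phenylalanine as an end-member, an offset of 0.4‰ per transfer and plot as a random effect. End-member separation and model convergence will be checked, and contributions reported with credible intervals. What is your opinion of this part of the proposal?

Following the nitrogen from soil to shoot, I first ask whether Neottia is a reasonable sampler. It depends on Sebacinaceae fungi that form ectomycorrhizas with trees, so it represents only part of the network, but its nitrogen does arrive by that route. The chemistry also seems suitable, since phenylalanine survives acid hydrolysis and the derivatives and standards are appropriate.

The step I doubt is the offset of 0.4‰ per transfer. That small value makes sense in animals, which cannot synthesise phenylalanine and retain it from food with its nitrogen largely untouched. Fungi and plants both make their own through the shikimate pathway. The fungus takes up ammonium and assorted organic compounds, pools their nitrogen, and supplies the amino group of new phenylalanine by transamination. The orchid can do the same, even without photosynthesis. Shoot phenylalanine therefore need not descend from soil phenylalanine at all.

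Plants also deaminate phenylalanine to make lignin and other phenolics, which leaves the remainder enriched in nitrogen-15. My rough estimate is that these processes could shift values by several per mil or more, comparable to the differences between horizons. Because soil generally becomes enriched with depth, metabolic enrichment could masquerade as a mineral soil source. Young shoots may contain little lignin, and digested hyphae may supply some intact phenylalanine, but neither ensures that a soil signature survives the fungus.

The planned checks would not catch this. End-members can separate cleanly and the model can converge with narrow intervals around the wrong contributions. Letting the offset vary freely would not help much, because offset and source depth would be confounded.

I would make one change: replace the natural-abundance phenylalanine model with nitrogen-15 labelling of each horizon in separate, well-spaced plots, comparing excess label in shoots and ectomycorrhizal tips relative to the enrichment of each horizon's available nitrogen, even if that means fewer stands. I am highly confident that the present approach risks attributing nitrogen to the wrong horizon.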